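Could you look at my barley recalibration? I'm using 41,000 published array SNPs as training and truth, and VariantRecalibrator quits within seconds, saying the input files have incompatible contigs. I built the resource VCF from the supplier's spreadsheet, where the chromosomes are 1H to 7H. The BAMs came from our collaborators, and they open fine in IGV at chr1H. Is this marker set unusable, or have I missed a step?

Your markers are probably fine. GATK matches contig names exactly, so 1H and chr1H count as different chromosomes. Compare the BAM header (samtools view -H) with your reference .dict and both VCF headers, checking lengths as well as names.

If only the names differ, make a two-column file with lines such as "1H chr1H" and apply it to the resource using bcftools annotate --rename-chrs. Then refresh the contig header with bcftools reheader --fai, using your collaborators' exact reference, and sort and reindex.

Before rerunning, confirm which assembly the supplier used. Morex v1, v2 and v3 have different coordinates, so renaming could silence the error while leaving you training on the wrong sites. Run bcftools norm --check-ref w with -f pointing to your reference. Almost every REF allele should match. Mismatches explained by swaps or complements suggest array allele coding, which needs orienting to the reference. If few markers coincide with SNPs in your callset, suspect the assembly, and get updated positions or remap the probe flanks, keeping unique hits.

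Once positions match, drop markers from the resource that fail hard filters in your own raw calls (QD < 2, FS > 60, MQ < 40 or SOR > 3), since real but poorly called SNPs can teach VQSR to accept artefacts.

One barley catch is that its chromosomes can exceed the roughly 537 Mb limit of .tbi indexes. Keeping the resource as an uncompressed VCF and indexing it with GATK IndexFeatureFile avoids that.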